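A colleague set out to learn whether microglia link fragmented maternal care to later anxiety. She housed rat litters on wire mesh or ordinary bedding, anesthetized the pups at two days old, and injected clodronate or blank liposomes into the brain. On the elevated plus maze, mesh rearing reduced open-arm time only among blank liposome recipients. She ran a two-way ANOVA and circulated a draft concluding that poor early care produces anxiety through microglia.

Every control pup received liposomes as a newborn. Even blank ones can alter microglia, so the anxiety might depend on mesh rearing plus an accidental second insult. Removing microglia would block that combination too, giving the identical ANOVA.

This alternative is only a hypothesis, but excluding it takes a repeat that adds saline and uninjected pups in both housing conditions. She should compare mesh-minus-ordinary differences across treatments, by sex and with confidence intervals, to see whether the effect survives without liposomes or injection. Meanwhile, her draft should confine its claim to liposome recipients and acknowledge the possible dependence.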